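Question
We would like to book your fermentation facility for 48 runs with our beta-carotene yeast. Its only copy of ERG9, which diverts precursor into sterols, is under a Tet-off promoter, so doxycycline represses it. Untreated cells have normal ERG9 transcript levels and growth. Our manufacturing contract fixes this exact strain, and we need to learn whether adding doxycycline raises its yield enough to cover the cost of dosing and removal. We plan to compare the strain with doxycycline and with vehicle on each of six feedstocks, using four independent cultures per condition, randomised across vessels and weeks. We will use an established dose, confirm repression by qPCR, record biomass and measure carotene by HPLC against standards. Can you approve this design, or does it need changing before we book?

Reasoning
The decision here is whether dosing this particular strain pays, so I need to see whether anything could make the comparison answer that wrongly.

My first thought is that doxycycline does more than repress ERG9. It can affect mitochondrial function, and a strain without the responsive promoter would help separate such effects from precursor diversion. But would that change the decision? The contract fixes the strain, and production would experience every effect of the drug together. Doxycycline against vehicle measures exactly that total, so the extra strain would spend vessels on a question they have not asked.

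Could the promoter replacement have already weakened the baseline? Untreated cells have normal transcript levels and growth, and in any case the untreated strain is the real commercial alternative. That concern goes too.

Sterol restriction might raise carotene per cell while reducing the number of cells, making a loss look like a gain. They are recording biomass and quantifying carotene against standards, though, so they can calculate output per culture. HPLC also separates the product from doxycycline and coloured feedstock components that might confuse a simple absorbance reading.

Some feedstocks might bind or inactivate the drug, since tetracyclines chelate metal ions. The qPCR would reveal failed repression, and each feedstock has its own vehicle comparison. A different dose might do better, but an established dose is a sensible process to cost, and spreading these runs over several would weaken each estimate.

That leaves noise and allocation. Six feedstocks, two treatments and four independent cultures make 48 runs, with randomisation guarding against vessel and week effects. Four replicates could leave a marginal gain unresolved on one feedstock, but nothing stated suggests unusual variability, and the resulting intervals can be set directly against the cost of dosing and removal.

None of these objections survives as a reason to alter the experiment, and I am confident it addresses their question. I will approve the design as submitted and book the 48 runs.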